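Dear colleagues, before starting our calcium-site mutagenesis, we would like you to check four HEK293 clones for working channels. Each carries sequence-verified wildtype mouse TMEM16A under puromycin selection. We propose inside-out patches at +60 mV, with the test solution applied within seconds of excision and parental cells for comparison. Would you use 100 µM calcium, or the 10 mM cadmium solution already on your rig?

Rundown is the usual worry with excised patches, but recording within seconds leaves it little time to erase a response.

A subtler issue is that every calcium trial relies on one recognition step. If that step is broken, any number of trials will agree on a false negative. This happens with TMEM16A binding-site mutants, some of which ignore even 10 mM calcium or strontium. For those we use millimolar cadmium, which is about a thousandfold weaker than calcium on wildtype but much less affected by the mutations, and needs no introduced cysteine.

That failure requires a damaged site, however, and your clones carry the wildtype sequence. Their calcium EC50 should be about 1 µM, so your proposed concentration is ample. We will use 100 µM calcium, subtract the calcium-free baseline, and compare each clone with the parental cells.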